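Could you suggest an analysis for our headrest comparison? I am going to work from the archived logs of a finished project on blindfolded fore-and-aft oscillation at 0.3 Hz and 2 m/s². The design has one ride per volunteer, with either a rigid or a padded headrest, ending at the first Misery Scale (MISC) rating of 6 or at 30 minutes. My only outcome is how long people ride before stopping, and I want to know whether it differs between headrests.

The usual first choice is survival analysis of time to the first 6, and it is right here. That rating causes trouble when it is trusted to prevent vomiting, because some riders in this motion retch or vomit within 30 seconds of giving it. Your outcome is the logged stopping time, which nothing afterward can alter.

Count each stop as an event, and censor rides that reach 30 minutes without one. Plot Kaplan–Meier curves for the two headrests, and compare them with a log-rank test.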